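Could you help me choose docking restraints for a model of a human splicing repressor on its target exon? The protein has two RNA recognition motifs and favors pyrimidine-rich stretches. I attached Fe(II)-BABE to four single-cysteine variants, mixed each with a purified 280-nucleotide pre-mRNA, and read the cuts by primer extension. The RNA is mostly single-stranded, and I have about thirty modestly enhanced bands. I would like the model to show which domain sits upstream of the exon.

Repeat the mapping in dilute nuclear extract before docking. A protein this permissive can bind and cut at many weak sites on naked RNA, so your thirty bands may describe several unrelated complexes. Extract proteins probably cover those sites, which can more than repay the signal lost to radical scavengers. Support for this is narrow and qualitative, so run extract-free reactions alongside and treat these amounts as starting values.

1. Heat the RNA briefly to 95°C and snap cool it.
2. Assemble roughly 33 µL reactions with 0.1 µM RNA, 20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂ and 9% (v/v) splicing-competent nuclear extract. Include 1 mM ATP and 20 mM creatine phosphate, although their necessity is untested. Avoid reticulocyte lysate, whose catalase destroys peroxide.
3. Add conjugate to 0.9 and 1.2 µM in separate tubes. A dose that saturates purified RNA may be too low here. Prepare mock-conjugated cysteine-free protein in the same extract as your control.
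4. Incubate at 30°C for 30–45 minutes and chill for 5–10 minutes.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA for primer extension.
7. Normalize lanes to invariant background bands and divide each band by its control counterpart. Ratios of at least 2 are strong, while those of 1.2–2 are weak and need replication.

Titrate the conjugate and adopt the condition with the highest reproducible ratios. If strong cuts remain scarce, the protein may occupy alternative registers, so try a substrate with fewer sites.

Build restraints from reproducible cuts that vanish when you mutate the domain's binding surface or its RNA site, using only variants that still repress splicing. Even these contacts may be dispensable for repression.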